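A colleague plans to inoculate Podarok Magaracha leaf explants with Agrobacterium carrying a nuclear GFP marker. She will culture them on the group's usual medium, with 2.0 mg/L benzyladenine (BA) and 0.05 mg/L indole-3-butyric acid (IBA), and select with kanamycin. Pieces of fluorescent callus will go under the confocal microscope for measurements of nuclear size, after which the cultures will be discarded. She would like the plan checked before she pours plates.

The medium suits this project. It causes trouble when the goal is a transgenic Podarok Magaracha plant: although it regenerates most untransformed leaf explants after dark preculture, inoculated explants under kanamycin give fluorescent callus and no transgenic plants. More IBA does not cure that, and someone who needed vines would replace it with about 0.4 mg/L indole-3-acetic acid to obtain occasional transgenic shoots.

Her measurements, however, are made on callus, and the cultures end at the microscope. GFP-positive callus is just what inoculated explants form on BA and IBA under kanamycin. Comparing auxins would consume several hundred explants per medium in pursuit of shoots for which she has no use.

She can therefore work in the ordinary way.

1. Prepare the medium with 2.0 mg/L BA and 0.05 mg/L IBA, and preculture the leaf explants as the group normally does.

2. Inoculate and co-cultivate them under the existing conditions, sizing the batch by the amount of callus needed for imaging.

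3. Move them to the same hormones with kanamycin for selection and the usual antibiotic, such as timentin, to suppress Agrobacterium.

4. Let callus develop, and check it for GFP. Note which explant each fluorescent piece comes from, so that pieces of one callus are not counted as independent samples.

5. Mount the fluorescent pieces and measure their nuclei. Judge the batch by its supply of usable GFP-positive callus, since an absence of shoots takes nothing away from these images.

The plan is approved as written, and she should pour her usual plates.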